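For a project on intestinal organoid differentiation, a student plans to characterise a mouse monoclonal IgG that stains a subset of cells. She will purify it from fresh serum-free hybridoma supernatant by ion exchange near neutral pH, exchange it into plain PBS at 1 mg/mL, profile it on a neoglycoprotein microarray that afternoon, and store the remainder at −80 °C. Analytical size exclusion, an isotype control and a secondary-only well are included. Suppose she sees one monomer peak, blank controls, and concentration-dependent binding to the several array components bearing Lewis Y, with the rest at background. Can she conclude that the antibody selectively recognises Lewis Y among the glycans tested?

A bright spot on this array means that the secondary reagent has been retained there, presumably by mouse IgG. I want to know whether anything besides recognition of Lewis Y could produce the pattern she sees.

Direct binding by the secondary is excluded by its blank well, and the blank isotype control argues against generic IgG or Fc binding. Her particular antibody might recognise the carrier protein or linker, but these are normally shared with other neoglycoproteins on the array, which stay at background. Several Lewis Y components are positive, so a single contaminated or misprinted spot is also a poor explanation.

Could the preparation be responsible? Aggregates can turn weak interactions into strong signals, but she has avoided acid elution, is testing unfrozen material the same afternoon, and sees one monomer peak. Freezing the remainder has no bearing on this measurement. Ion exchange may leave some other proteins behind, but serum-free supernatant contributes no serum antibodies, and an unrelated contaminant would have to both pick out Lewis Y and be detected as mouse IgG. That is far-fetched.

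The dark spots could conceal weak binding, because arrays depend on glycan density and presentation and favour interactions that survive washing. Still, she has tested a range of concentrations, and the Lewis Y signals rise while the others stay at background. That is what selectivity on an array means. Relatives absent from the array remain untested, but her wording already allows for this. Nor is she claiming that Lewis Y is the antigen stained in the organoids, which would be a separate question.

I see little risk that this pattern is an artefact, and no reason to add experiments. She can go ahead and conclude that the antibody selectively recognises Lewis Y among the glycans tested.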